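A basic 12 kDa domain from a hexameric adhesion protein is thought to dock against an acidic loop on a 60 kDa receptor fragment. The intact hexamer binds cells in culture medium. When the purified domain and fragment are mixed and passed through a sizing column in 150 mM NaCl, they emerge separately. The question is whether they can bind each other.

Co-elution requires attraction that survives dilution, here without the hexamer's avidity. Charge attraction fades over the Debye length, about 0.3/√I nm for molar ionic strength I. Including buffer, 150, 50 and 5 mM NaCl give roughly 0.8, 1.3 and 2.8 nm, so most of the gain lies below 50 mM.

Therefore, dialyze and run in 20 mM HEPES, 5 mM NaCl, pH 7.2, tolerating adsorption of free basic domain. Thresholds are poorly established, so test upward, knowing that 10 mM may already break the complex. Nonspecific attraction strengthens too, so verify co-elution by native mass spectrometry in 5 mM ammonium acetate.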